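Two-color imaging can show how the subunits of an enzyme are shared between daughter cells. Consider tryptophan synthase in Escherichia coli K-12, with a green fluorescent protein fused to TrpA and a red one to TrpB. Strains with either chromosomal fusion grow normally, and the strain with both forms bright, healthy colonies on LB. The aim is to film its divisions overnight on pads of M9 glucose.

The usual approach is to accept the final strain because each fusion was harmless, but an assembly may tolerate one disturbance and fail with two. LB supplies tryptophan and would conceal that failure.

Placing tags away from known contacts offers no guarantee. In budding yeast, individually tolerated C-terminal tags on Arg2 and Arg5,6 can jointly create an arginine requirement, even though precursor cleavage should leave the Arg2-binding kinase untagged. The vulnerable pair also shifts with genotype. That evidence comes from plates in one yeast background, and many doubly tagged complexes work, so the bacterial pair needs its own test.

Wash the untagged strain, both single fusions and the double fusion, in each background to be filmed. Spot tenfold dilutions from about OD 0.5 on LB, M9 glucose, and M9 glucose with tryptophan. If only the double fails on M9 and tryptophan rescues it, the combination impairs tryptophan synthesis. Confirm this in independent isolates, then move a tag and retest, or film the single fusions separately. Adding tryptophan to the pads would leave the enzyme defective.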